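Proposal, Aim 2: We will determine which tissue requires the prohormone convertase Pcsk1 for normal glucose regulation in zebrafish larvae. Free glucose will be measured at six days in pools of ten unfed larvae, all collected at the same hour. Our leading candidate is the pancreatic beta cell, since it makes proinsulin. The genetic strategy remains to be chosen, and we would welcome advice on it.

Review: In choosing, bear in mind that this enzyme is loaded into granules whose contents are discharged from the cell. When a protein can leave its source, putting it back in one place may repair a defect that arose in another.

The obvious strategy is to restore Pcsk1 to the beta cells of a mutant. Normal glucose would then seem to confirm your candidate, even if several other sources would have served, and you could overlook a requirement in gut or brain.

There is a precedent in C. elegans, where intestinal convertase can rescue insulin-dependent dauer arrest although the key substrates are detected only in neurons. Secretion is a plausible but unproven explanation. The worm literature is divided, with other phenotypes responding only to expression in particular neurons, and I don't know that fish Pcsk1 can work at a distance. The aim should test this.

Make tissue-specific disruption of the endogenous gene the main experiment, targeting beta cells, gut endocrine cells and neurons separately. Support it with single-copy rescue from each, and from a tissue in which you have confirmed that neither enzyme nor substrate is detectable. Rescue from that last site would point to distant action, so it cannot double as your negative control. Use transgene-free mutant siblings for that, and assign the requirement according to which disruption disturbs glucose.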